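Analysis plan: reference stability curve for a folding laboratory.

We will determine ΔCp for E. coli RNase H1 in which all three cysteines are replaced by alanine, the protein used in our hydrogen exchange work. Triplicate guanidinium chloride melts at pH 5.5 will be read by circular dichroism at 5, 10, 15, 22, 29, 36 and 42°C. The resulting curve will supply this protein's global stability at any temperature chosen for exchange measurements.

All seven temperatures will enter the fit. The range needs restricting for wild-type E. coli RNase H1, whose apparent ΔG stops falling below 15°C and pulls the fitted ΔCp down. That behavior requires cysteine 63. Our protein has alanine at that position and is itself the object of study, so the restriction does not apply. Its cold measurements are valuable because they define the low-temperature side of the curve.

The analysis will proceed in five steps.

1. Each melt will be fitted to a two-state transition with linear native and denatured baselines. We will take the unfolding free energy to vary linearly with guanidinium concentration and record its intercept in water, the m-value and the midpoint.

2. The intercepts will be plotted against absolute temperature. Replicates will remain separate observations so that their scatter contributes to the error estimates.

3. We will fit ΔG(T) = ΔHm(1 − T/Tm) + ΔCp[T − Tm − T ln(T/Tm)] by nonlinear least squares. The adjustable parameters will be ΔCp, the melting temperature Tm, and the enthalpy at that temperature, ΔHm.

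4. Residuals will be plotted against temperature as a routine check on the fit. Similar ΔG values near maximum stability are expected and will be retained. A melt will be repeated if it has a technical fault, such as precipitation or an inadequate baseline.

5. Stabilities at the exchange temperatures will be calculated from the fitted curve, with errors propagated from the parameter covariance matrix. They will be identified as properties of the cysteine-free protein, since they do not describe the wild type in the cold.

The reported result will be a single ΔCp, with its 95% confidence interval, fitted over the whole range from 5°C to 42°C.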